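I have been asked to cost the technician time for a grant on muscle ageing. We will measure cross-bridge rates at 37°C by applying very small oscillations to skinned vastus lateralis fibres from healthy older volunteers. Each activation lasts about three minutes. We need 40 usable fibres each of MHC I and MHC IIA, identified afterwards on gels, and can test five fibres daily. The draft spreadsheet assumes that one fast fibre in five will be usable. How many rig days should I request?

Each usable record comes from a fibre that holds its tension through the sweep, and I only learn its type later. My budget therefore depends on survival and abundance.

The spreadsheet implies 40/(0.20 × 0.55), or 364 fibres and 73 days. That fits the reputation of warm fast fibres, but the damage probably depends heavily on attachment and imposed movement. I will specify glutaraldehyde-fixed ends with fresh clips, one maximal activation at 15°C before warming, and oscillations of 0.05% of fibre length. With all three, I expect to exclude about 5% of either type for poor fits or tension losses over 10%.

Allowing a cautious 12%, I need 40/0.88, or 46 per type. If roughly 35% are MHC I and 55% are MHC IIA, slow fibres actually set the workload. I get 46/0.35, or 132 fibres, so I will request 27 days, with preparation breakages budgeted separately.

These expectations rest on one experienced laboratory. I will check our first gels and exclusions, and inspect fixation and handling if losses clearly exceed 12%.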